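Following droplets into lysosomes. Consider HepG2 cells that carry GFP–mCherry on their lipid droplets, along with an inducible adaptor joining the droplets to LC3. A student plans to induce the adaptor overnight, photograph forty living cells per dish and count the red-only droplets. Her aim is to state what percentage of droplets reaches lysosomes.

A tandem reporter registers a droplet only while it is acidic and still in the cell. In HepG2 cells, tethering diminishes lysosomal acidity signals and triggers triglyceride release by lysosomal exocytosis. Red-only counts therefore likely understate delivery. The student should add tagged LAMP1 and a neutral lipid stain in separate channels, then determine what proportion of fully enclosed droplets is red-only in induced and control dishes. Where many are missed, she should first try counting enclosed droplets instead. She should also assay triglyceride in cells and medium, and report her original percentage as the acidified fraction.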